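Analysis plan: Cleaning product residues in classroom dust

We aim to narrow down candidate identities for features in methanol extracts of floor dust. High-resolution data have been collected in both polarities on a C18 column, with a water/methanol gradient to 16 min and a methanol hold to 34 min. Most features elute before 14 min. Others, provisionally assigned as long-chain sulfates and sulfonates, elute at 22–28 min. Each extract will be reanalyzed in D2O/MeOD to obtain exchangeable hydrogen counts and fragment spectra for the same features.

Late features will be sought well ahead of their normal retention times. In deuterated eluents, surfactants with a polar head and long apolar tail can move from the methanol hold to near the gradient's end, an advance of up to about 10 min. A uniform narrow tolerance would miss their spectra and wrongly record them as absent.

1. We will label each feature by its likely structure and by whether it normally elutes during the gradient or the hold.
2. Gradient features will receive initial windows of ±0.4 min, subject to adjustment with standards.
3. All hold features will receive acquisition and matching windows from 14 min, two minutes before the gradient ends, to 30 min. We will look first for sharp, crowded peaks at 16–19 min. The later portion covers compounds that do not move.
4. For each candidate with n hydrogens on O, N or S, we will add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺ and (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. We will isolate about 1 m/z and check for carbon-13 peaks, which fall 0.0029 Da below a single deuterium shift.
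5. Precursors will go on inclusion lists, since signals tend to fall by about half and weak negative ions may disappear.
6. Standards, including late surfactants, will be run in both eluents. We will plot deuterated against normal retention and only then tighten the windows, treating the gradient and hold separately.
7. Pairing will require accurate mass, corresponding fragments and consistent movement of homologues. Extra deuterium in a fragment will not disqualify a pair, because it can enter in the collision cell.
8. Before declaring a late feature missing or lengthening the method, we will search the earlier full scans.

The large shift has an unestablished mechanism and is known mainly for anionic surfactants on one column type. We will therefore check it in a spiked dust extract as well.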